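A runner drinks freely after exercise, and her urine becomes several times more dilute. To compensate, we divide each metabolite by osmolality, the total concentration of dissolved particles. But some compounds don't dilute along with the rest, and those now seem to surge. Our correction has manufactured an exercise effect.

Something similar happens when we count RNA molecules by sequencing. We scale each sample by its total reads, trusting every gene to follow that total proportionally. Many fail to, and two genes left with opposite trends can lose a real correlation. These cases have no chemistry in common. Each relies on an untested relationship between a measurement and its reference.

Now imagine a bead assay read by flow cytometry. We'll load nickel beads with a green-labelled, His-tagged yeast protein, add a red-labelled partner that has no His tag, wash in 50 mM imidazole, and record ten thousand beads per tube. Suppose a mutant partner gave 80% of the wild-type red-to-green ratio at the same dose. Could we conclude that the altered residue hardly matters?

Ask what we've taken on trust. We read the reference after a step in which it can be lost, and assume that the loss has nothing to do with our variable. If it does, division mixes the two effects. Green is our osmolality, our total reads. Should the mutant's beads keep half as much green, that reassuring 80% would mean only 40% as much partner captured.

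So we couldn't conclude it yet. In cobalt pull-downs with stringent imidazole washes, a binding partner can raise recovery of the tagged bait. For these beads and proteins that's only a suspicion, and a bait-only tube, washed identically, should settle it. Keep bait input fixed, measure each partner on bait-free beads, and compare background-subtracted red at several matched doses. Display green separately, and return to the ratio only if independent repeats show the same green with either partner as with none.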